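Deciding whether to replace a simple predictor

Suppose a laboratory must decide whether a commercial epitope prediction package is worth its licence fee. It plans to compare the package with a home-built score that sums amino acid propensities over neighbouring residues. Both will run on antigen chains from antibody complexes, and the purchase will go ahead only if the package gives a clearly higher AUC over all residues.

The telling detail is that the evaluation includes buried residues. A table trained only on the surface performs worse on this measure, by nearly a tenth for propensities alone at a 10% relative accessibility cutoff, and by less at gentler cutoffs. A separately fitted exposure term removes only part of that handicap. Such a baseline would flatter the package and could prompt a needless purchase. Before comparing them, derive the home-built values as log(epitope frequency / background frequency), with every non-epitope residue of the training chains in the background.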